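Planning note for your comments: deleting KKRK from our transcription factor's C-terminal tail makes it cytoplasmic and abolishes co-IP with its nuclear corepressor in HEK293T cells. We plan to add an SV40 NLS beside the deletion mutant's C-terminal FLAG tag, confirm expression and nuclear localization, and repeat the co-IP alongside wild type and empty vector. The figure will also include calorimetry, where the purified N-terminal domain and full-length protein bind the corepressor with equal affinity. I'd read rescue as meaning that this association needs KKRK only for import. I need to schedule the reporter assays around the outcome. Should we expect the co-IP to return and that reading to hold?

Why did the deletion lose the co-IP? Either the protein never reached its partner, or KKRK helps to bind it. Restoring import should separate these, provided the added signal supplies nothing else.

Does it supply anything else? The SV40 sequence is PKKKRKV. That contains KKRK, so you would be putting the deleted residues back into the same tail. If they formed a binding contact, the new signal might repair both contact and import. Rescue alone would then be ambiguous.

Is such a contact plausible here? I turn to the calorimetry. The N-terminal domain lacks the whole tail, yet it binds as tightly as the full-length protein. So KKRK adds no measurable affinity, and the binding surface lies elsewhere. That largely removes my worry. Could a modification or a bridging protein make the tail matter only in cells? It could, but nothing here points that way. Being in the wrong compartment already explains the loss.

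Could the acidic FLAG tag weaken the basic signal beside it? These two elements commonly work together, and your localization check would reveal a failure. Could the added charge pull down the corepressor nonspecifically? The construct ends up with about the same charge as wild type, so I think that risk is small. Could the deletion have misfolded the binding domain? That seems unlikely for four residues in a distant tail, especially when the domain works alone.

I expect the co-IP to return once expression and nuclear localization are comparable to wild type. I am fairly sure the import-only reading will hold for this association, because the calorimetry independently supports it. Keep the construct, show the two results together, and schedule the reporter assays on the expectation of rescue.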